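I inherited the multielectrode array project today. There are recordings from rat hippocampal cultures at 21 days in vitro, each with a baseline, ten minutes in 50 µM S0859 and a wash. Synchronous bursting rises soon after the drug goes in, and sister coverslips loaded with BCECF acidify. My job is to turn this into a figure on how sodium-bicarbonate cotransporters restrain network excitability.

That concentration catches my eye, because 50 µM S0859 can silence postsynaptic GABA-A responses in minutes and leave glutamatergic excitation running. I could be looking at ordinary disinhibition, with acidification happening alongside it. Evidence for this block is thin, so I'll measure isoguvacine-evoked conductance in our cells under tetrodotoxin and compare 1 − g_drug/g_baseline with vehicle. If there is a block, I'll try equally effective gabazine on the arrays. My legend will leave the mechanism unresolved unless transporter knockdown also increases bursting with GABA-A conductance intact.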